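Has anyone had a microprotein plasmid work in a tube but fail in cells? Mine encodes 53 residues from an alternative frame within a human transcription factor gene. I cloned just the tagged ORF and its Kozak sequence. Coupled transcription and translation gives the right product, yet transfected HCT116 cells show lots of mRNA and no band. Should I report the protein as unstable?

Test the native leader first. Ribosomes may be skipping your start because you removed upstream sequence that favours its use, sometimes strongly enough to offset upstream AUGs. Restore everything from the transcript's 5′ end, make a second version with those AUGs mutated, and compare protein and mRNA against your current plasmid in HCT116 cells. Success in the tube settles little, since a long leader can help with DNA transfection, help less with mRNA transfection, and hurt in extracts. The evidence is slim, but this comparison will tell you about your gene.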